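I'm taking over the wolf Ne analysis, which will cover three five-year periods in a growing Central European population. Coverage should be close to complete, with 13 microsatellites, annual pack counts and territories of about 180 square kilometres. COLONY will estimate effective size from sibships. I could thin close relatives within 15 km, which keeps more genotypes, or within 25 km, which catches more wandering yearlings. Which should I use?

First, the geometry. A territory that size is about 15 km across, so one option stays at the scale of a family and the other spills well outside it. Whenever an exclusion zone is larger than the unit being thinned, members of different units begin to knock each other out. In a near-census there are many such pairs, and what remains may represent the population poorly.

Catching those yearlings could thus cost me a breeding female whose sister holds the next territory. I'd have guessed that any loss of siblings would push Ne upward. For wolves sampled this thoroughly, though, a 25 km cutoff can leave the estimate at only about three-fifths of its 10 km value. Whether lost breeders, reduced sample size or something else is responsible remains open, and it may not happen in every population. Still, ours is just the sort where it can, and I'd be understating the recovery.

I'll go with 15 km, because thinning beyond territory scale risks a substantial underestimate. All three periods get the same rule, with side runs at 10 and 25 km and the retained numbers listed. A difference between cutoffs must never appear in the report as change over time.

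Then I'll plot each series against pack number, which approximates demographic Ne in European wolves. As the population is growing, I'll use counts from each period's final years, which supply most of the samples. If 10 km follows those counts better across all three periods, I'll move down to it.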